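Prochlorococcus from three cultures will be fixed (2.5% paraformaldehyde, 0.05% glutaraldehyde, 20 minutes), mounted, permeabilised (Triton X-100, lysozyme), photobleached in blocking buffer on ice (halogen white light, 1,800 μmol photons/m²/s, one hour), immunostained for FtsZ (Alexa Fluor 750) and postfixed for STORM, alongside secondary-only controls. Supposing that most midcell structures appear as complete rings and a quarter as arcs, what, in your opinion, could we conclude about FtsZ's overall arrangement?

The first concern is the hour of intense light, which could disturb division in living cells. Here the cells are already cross-linked and kept on ice, so FtsZ cannot readily disassemble or relocate. Photo-oxidation might damage some epitopes, but that would weaken staining and is very unlikely to build rings at midcell. Residual pigment fluorescence is also a poor explanation: bleaching and far-red detection reduce it, thylakoids follow the cell periphery, and the secondary-only controls would reveal it.

The more relevant concern is that a complete ring can look like an arc. Uneven antibody access, dyes that never blink and loss of localisations away from the focal plane can all leave gaps. These effects could plausibly account for some of the arcs, particularly if arcs have sparse labelling throughout or their gaps consistently face the same way along the optical axis. However, they mostly turn rings into arcs, so they do not undermine the majority class. Conversely, antibody size and localisation error blur gaps of a few tens of nanometres, so an apparently complete ring need not be one continuous filament.

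Provided that the controls are essentially blank and the cultures agree, the reasonable conclusion is that FtsZ in dividing Prochlorococcus is arranged predominantly as a ring around midcell, as in most other bacteria. The arcs are compatible with rings being assembled or remodelled, with some contribution from incomplete detection. The quarter should therefore be reported as the fraction that appears incomplete, without treating it as a distinct architecture or a measured stage of division.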